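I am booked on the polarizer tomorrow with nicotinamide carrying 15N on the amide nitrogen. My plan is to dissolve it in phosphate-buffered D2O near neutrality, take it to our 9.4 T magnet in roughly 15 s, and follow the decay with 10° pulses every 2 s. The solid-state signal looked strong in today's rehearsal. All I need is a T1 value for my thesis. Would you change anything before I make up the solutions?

Keep your neutral D2O buffer and run as planned. Severe transfer loss affects the exposed ring nitrogen, whose lifetime improves far above its pKa. That label needs ordinary water at pH 12–13, without protective additives or a carrying magnet, and D2O does it no good. Yours is on the amide, which benefits from deuteration and survives neutral transfer in D2O. Fit the decay, then apply 1/T1 = 1/T1obs + ln(cos α)/TR with α = 10° and TR = 2 s. Findings are sparse and differ among groups, so check that your first shot arrives with ample signal.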